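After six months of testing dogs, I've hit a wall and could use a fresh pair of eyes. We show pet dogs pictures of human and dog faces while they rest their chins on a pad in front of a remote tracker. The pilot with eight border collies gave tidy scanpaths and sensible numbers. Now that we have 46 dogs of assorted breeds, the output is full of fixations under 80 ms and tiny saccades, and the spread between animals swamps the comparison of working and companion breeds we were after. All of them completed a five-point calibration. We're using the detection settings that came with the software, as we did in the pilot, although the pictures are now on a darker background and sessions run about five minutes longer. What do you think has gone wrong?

Most likely, your software is mistaking tracking noise for saccades and chopping real fixations into pieces. Defaults designed for humans may cope with clean collie data but fail on noisier dogs. If you kept the raw samples, much of this should be recoverable.

I'd consider three sources of noise, in this order:

1. Different faces track differently. Fur, drooping lids and eye shape can obscure the pupil or corneal reflection, even in a dog that passes calibration. Adjust the camera angle, chin height and pupil threshold for each dog, and hold long fur back.

2. The darker background has enlarged the pupils, which the lids may now partly cover. Go back to the pilot background and lighting.

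3. Longer sessions bring panting, fidgeting and drowsiness. Use blocks of two or three minutes, with breaks and calibration checks.

To separate them, calculate sample-to-sample noise during steady gaze and percentage data loss for each trial, and plot both against the proportion of short fixations. A strong relationship supports the diagnosis. Noise that follows face type points to anatomy, and noise that grows over time points to session length. Retesting two or three pilot collies on both backgrounds will settle the lighting question.

For the existing data, rerun detection with a noise-tolerant algorithm such as I2MC, which was developed for infant recordings. Alternatively, raise the velocity threshold according to each dog's noise, bridge gaps under about 75 ms, and merge fixations separated by less than 75 ms and about one degree. Merge before discarding short fixations, or you'll selectively lose data from the difficult dogs. Check the result against a few hand-coded trials, and set exclusion rules blind to group.

If fixations remain unreliable, use dwell time in large regions as a proportion of valid samples. Either way, include data quality and skull shape in the comparison, because companion breeds are more often flat-faced, and a tracking difference could masquerade as your breed effect. Gaps may clip saccades even in dogs that pass exclusion, so report the breed estimate with and without percentage data loss as a continuous covariate. If the effect disappears, or the groups barely overlap in loss, say that it can't be separated from tracking quality.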